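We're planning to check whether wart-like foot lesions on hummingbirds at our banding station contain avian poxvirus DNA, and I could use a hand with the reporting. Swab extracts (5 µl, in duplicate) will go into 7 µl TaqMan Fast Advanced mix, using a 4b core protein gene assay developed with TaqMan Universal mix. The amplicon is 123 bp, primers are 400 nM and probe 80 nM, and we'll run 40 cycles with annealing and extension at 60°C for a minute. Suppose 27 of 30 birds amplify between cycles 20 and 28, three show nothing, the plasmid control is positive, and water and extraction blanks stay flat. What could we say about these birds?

TaqMan fluorescence rises when polymerase cleaves probe bound between the primers. Without poxvirus DNA, bird DNA and primer dimers should leave flat traces. Contamination could give a true signal, but laboratory carryover strong enough to reach cycles 20 to 28 in 27 birds would hardly spare every blank.

The different master mix could shift efficiency or detection by a cycle or two. However, these positives sit at least 12 cycles inside the cutoff, roughly a 4,000-fold margin, and a minute at 60°C is ample for 123 bp. The change could hide only trace amounts and would not explain the positives.

A negative swab is less informative, because an intact lesion may shed little virus and an individual extract may contain inhibitors. The plasmid control tests neither possibility.

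The report can state that avian poxvirus DNA was detected in lesion swabs from 27 of 30 birds (90%), consistent with avian pox, although PCR does not establish infectious virus or prevalence among all station birds. The other three should be reported as "not detected", which does not exclude infection. A spiked extract or repeat swab would help if their individual status matters.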